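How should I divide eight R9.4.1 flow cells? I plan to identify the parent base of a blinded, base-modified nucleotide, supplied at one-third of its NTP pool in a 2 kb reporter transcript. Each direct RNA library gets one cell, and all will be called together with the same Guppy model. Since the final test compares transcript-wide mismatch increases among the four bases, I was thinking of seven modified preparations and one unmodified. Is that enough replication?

Software drift between runs would be the common objection, but calling everything with one model removes it.

Your allocation rests on a test that equates the most disrupted category with the modified one. Wherever a measurement mixes adjacent units, disruption can be booked to the wrong category, probably the one whose calls are closest to failing anyway. That is a bias, and replication only makes it look more certain.

Here the pore mixes about five nucleotides, and uridine is the most error-prone call. Transcript-wide mismatches rise mostly at U with pseudouridine, but they do so with biotinylated cytidine too. Seven replicates could agree beautifully on U when your tube contains a C analogue.

The analysis you need compares each position with its own unmodified rate, so controls deserve much more of your budget. A single control can't show how much a position varies between preparations. I would run four independent unmodified preparations and four modified ones. Use disagreement among the controls to choose a minimum coverage and noise threshold. Subtract their mean error rate site by site, rank the results, and look for a base enriched among the highest 100 sites compared with both the lowest 100 and the reporter as a whole. Vary that cutoff, and finally rank two controls against the other two, where the enrichment should disappear.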